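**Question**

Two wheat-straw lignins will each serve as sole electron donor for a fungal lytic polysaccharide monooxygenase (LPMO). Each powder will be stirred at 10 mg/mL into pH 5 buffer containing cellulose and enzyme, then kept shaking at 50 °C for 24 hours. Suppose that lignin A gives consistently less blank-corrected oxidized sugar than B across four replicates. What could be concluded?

**Model answer**

A long, warm incubation raises the possibility that material spoils before it can be used. Thawed brain, for example, digests itself in warm staining solution, probably before the stain reaches its neurons. Lignin and cellulose kept warm for a day ahead of an LPMO can also give less product, making the donor look poor. That effect is unexplained and varies between laboratories, so any such hold should be checked against fresh mixing.

Here, however, the enzyme is already present when the lignin is wetted. The warm day is the reaction itself, with no earlier interval in which performance could be lost. Combining fresh lignin, cellulose and enzyme is the recommended procedure, so the ordinary reading stands: A supports this enzyme's cellulose oxidation less well than B under these conditions.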